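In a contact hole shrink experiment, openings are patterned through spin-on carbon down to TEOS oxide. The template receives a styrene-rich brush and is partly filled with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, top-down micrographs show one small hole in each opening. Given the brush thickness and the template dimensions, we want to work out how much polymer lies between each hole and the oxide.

Start at the boundaries. A brush that makes carbon PS-wetting can leave oxide PMMA-wetting. PMMA blocks then coat the floor. Each is bonded to a PS block, so PS accumulates above them, and with PS-wetting walls the cylinder ends on that PS. Removing the cylinder leaves this plug intact. Therefore:

Residue = brush + floor PMMA layer + PS plug.

The sum can reach tens of nanometers, roughly ten times the brush alone. It varies with geometry, fill and grafting and is invisible from above, so measure it by cross-sectional TEM.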